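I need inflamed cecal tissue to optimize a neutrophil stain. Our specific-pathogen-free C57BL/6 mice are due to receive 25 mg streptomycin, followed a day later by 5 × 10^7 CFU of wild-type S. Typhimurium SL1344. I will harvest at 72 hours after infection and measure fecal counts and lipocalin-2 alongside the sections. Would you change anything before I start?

Go ahead with streptomycin as planned. Heavy colonization with little inflammation after that drug is mainly a concern with SPI-2-deficient strains, or with wild-type Salmonella sampled before about 24 hours. In those cases, ampicillin pretreatment is more reliable, provided the strain is resistant. You are using wild-type bacteria and harvesting on day three, by which time streptomycin-pretreated mice normally have well-established colitis. Check as usual that lipocalin-2 has risen well above 200 ng/g, confirm inflammation on a routine cecal section, and use the adjacent sections for your stain.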